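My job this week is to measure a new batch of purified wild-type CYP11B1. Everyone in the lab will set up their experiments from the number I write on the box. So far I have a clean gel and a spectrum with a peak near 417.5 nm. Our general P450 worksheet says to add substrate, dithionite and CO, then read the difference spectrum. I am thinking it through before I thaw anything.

A quick worksheet result would understate the stock and inflate everyone's turnover numbers. Dithionite leaves some CYP11B1 ferric despite saturating substrate, and that portion never binds CO. Subtraction hides it, so I need absolute spectra against matched blanks.

I will make two dilutions near 1 µM in 1 cm cuvettes. One gets 5 mM Cymal-5 and no substrate, since this detergent lets conversion finish. I will add fresh dithionite, scan, bubble CO and follow the 448 nm peak to its maximum. Provided no 392 nm band remains, subtracting the pre-CO scan gives me µM as (ΔA450 − ΔA490) × dilution / 0.091.

The other gets 400 µM 11-deoxycorticosterone and no reductant. When its peak sits near 392 nm and extra steroid changes nothing, I can use A393 × dilution / 0.096.

Then I will compare them. If reduction is incomplete or a 420 nm bump grows, the 393 nm value goes on the box, although its coefficient is generic and it can count inactive heme. I must keep Cymal-5 out of anything destined for activity assays.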